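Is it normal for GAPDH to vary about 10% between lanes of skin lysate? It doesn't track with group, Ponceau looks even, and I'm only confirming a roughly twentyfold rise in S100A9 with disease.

Yes, that's normal. Pipetting, transfer and densitometry easily produce 10% variation, and it can't account for a twentyfold rise in S100A9. With even Ponceau and no trend by group, normalize to GAPDH as planned and keep the Ponceau image for the supplement.

Report the fold change as approximate, since faint control bands make the exact ratio uncertain. There's no need to rerun the blot.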